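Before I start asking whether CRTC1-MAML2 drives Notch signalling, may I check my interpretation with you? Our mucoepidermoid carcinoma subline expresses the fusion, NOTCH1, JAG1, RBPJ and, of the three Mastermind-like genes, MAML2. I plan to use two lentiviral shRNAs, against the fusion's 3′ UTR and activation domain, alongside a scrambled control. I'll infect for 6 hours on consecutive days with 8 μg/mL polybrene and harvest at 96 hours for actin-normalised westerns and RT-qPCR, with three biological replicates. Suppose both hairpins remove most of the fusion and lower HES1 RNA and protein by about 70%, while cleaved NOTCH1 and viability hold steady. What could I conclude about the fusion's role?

I start with what HES1 responds to. Its Notch-driven transcription needs cleaved NOTCH1, RBPJ and a Mastermind co-activator, and your cells' only Mastermind is MAML2. The fusion gets both its activation domain and its 3′ UTR from MAML2, so both hairpins should also deplete the normal transcript. With no MAML1 or MAML3 to compensate, that could easily explain a 70% fall.

What would I see if the fusion had no role at all? Both hairpins would remove it, HES1 would fall through loss of normal MAML2, and cleaved NOTCH1 could hold steady because cleavage occurs upstream. Viability need not change either. That is exactly your result, and agreement between the hairpins doesn't help because they share the same unintended target.

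I could therefore conclude that HES1 depends on the fusion, normal MAML2 or both, but not that the fusion drives Notch signalling. I would target the fusion junction, confirm that normal MAML2 and CRTC1 are spared, and compare this with knockdown through MAML2 exon 1, which the fusion lacks. Separate rescues with hairpin-resistant fusion and MAML2 near endogenous levels would help. If the fusion does matter, I would then compare intact and mutant RBPJ-site reporters, since it could also raise HES1 through CREB.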